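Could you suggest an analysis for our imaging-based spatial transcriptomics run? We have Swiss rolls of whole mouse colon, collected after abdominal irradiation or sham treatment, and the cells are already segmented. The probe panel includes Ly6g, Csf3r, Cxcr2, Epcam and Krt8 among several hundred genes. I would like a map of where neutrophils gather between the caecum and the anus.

Most people would start by plotting Ly6g, but that would paint a false distal hotspot. Absorptive colonocytes there make abundant Ly6g RNA and protein even in healthy mice, while proximal epithelium makes little or none. Raising the transcript cutoff cannot fix real expression.

Instead, label epithelium using Epcam and Krt8, then map cells that express Csf3r and Cxcr2 without those epithelial genes. Inspect candidates touching crypts by eye, since neighbouring signals overlap. Check the map against your sham rolls, which should contain very few neutrophils at either end.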